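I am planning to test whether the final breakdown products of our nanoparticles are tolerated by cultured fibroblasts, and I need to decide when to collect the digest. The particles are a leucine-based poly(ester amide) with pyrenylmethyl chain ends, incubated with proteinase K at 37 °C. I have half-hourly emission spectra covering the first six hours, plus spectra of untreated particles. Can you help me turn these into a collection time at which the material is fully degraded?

Use the spectra to locate the fluorescence peak in time, then let independent measurements set a later collection point.

1. Calculate R = I(387 nm)/I(376 nm) and subtract the intact value. Expect a start near 0.6 and a rise of several hundredths that untreated particles lack. Waiting for R to drop to a water value would fail, because it begins there.
2. Verify the direction with particles hydrolysed in 2 mM NaOH for 24 hours at 37 °C, read at your usual temperature. Experience with this response covers few polymers.
3. Extend the run until R levels off. It may peak and partly decline, possibly because fragments aggregate. That decline does not mean the particles have recovered.
4. Do not collect at the maximum. Roughly a third of the original light scattering can remain then, so your cells could receive leftover particles. R cannot be converted into percent degraded.
5. Follow the scattering count rate at fixed detector settings, ignoring noisy late size estimates. Collect once it approaches an enzyme-only blank and mass spectrometry shows cleavage products that no longer change.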